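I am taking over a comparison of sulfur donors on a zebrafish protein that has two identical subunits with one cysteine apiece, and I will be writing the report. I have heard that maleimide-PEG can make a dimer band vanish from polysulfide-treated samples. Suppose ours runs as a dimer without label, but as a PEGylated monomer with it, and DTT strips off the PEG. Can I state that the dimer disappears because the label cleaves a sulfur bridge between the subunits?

No, those lanes wouldn't earn that "because." What I can say outright is that single-cysteine SoxR variants take up sulfur from polysulfide, run partly or fully as dimers, and appear as DTT-reversible PEGylated monomers once labeled. My supposed gel would match that pattern. Bridge cleavage is one candidate, but I could get identical bands from persulfides that crosslink during gel preparation unless capped, or from an ordinary disulfide that leftover polysulfide opens for the label to trap.

A copper-oxidized control wouldn't decide it. That kind of SoxR variant dimer resists the label when polysulfide is absent, but the contrast doesn't reveal what holds the polysulfide-induced dimer together. Nor can I assume that sulfur bridges always yield, since the internal one in wild-type SoxR resists labeling.

I'll begin with 22 µM protein and 0.5 mM polysulfide in 100 mM Tris-HCl, pH 8.0, with 150 mM NaCl. One aliquot stays unlabeled, a second gets 5 mM of 10 kDa maleimide-PEG, and a third gets the label and then 1 mM DTT. Each reagent has 15 minutes at 30 °C, and if the PEG stays on, I'll take DTT above 5 mm concentration, past that of the label. Everything runs unboiled on non-reducing SDS-PAGE. Above all, every donor gets its own unlabeled lane, since the labeled ones won't alert me to a dimer.

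Wherever a dimer vanishes, I'll redo the set after desalting and add a PEG-free aliquot stopped with N-ethylmaleimide in the loading buffer. If the dimer comes through both and still succumbs to maleimide-PEG, the unlabeled lane becomes my initial measure of crosslinking. If the quench removes it, I'll need acid-quenched intact LC-MS before placing it in the original solution.

I'll also collect intact masses with and without 5 mM iodoacetamide. Sulfur contributes 32 Da and alkylation 57 Da, making 89 Da for a trapped persulfide, though monomer masses can't specify a dimer's linkage.

Given only the supposed gel, my report will read: "The dimer band was absent after labeling. The DTT-reversible adduct supports sulfur incorporation and could derive from either a persulfide or a labile sulfur bridge."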